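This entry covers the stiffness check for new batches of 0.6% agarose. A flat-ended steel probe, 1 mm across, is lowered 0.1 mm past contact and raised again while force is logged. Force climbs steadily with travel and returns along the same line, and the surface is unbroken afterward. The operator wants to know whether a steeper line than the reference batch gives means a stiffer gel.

Here the slope can be read as stiffness. That reading becomes unsafe after puncture, when a blunt tip can open conical cracks and compress the gel, giving a far steeper rise than a sharp tip's straight cut. Friction on a buried shaft adds force too, so such traces need crack imaging and a friction check. In this test the surface stays whole and unloading retraces loading, so there is neither a crack nor a buried shaft.

1. Match the probe, speed, temperature and sample dimensions to the reference, because each can affect the slope.
2. Indent several fresh spots away from the walls, since a nearby wall makes gel seem stiffer.
3. Fit force against travel after full contact and average the slopes, which reduces spot-to-spot noise.
4. Divide by the reference slope. With identical geometry, this gives the ratio of elastic moduli.
5. Repeat the reference measurement on your own rig, because probe forces in agarose vary between labs. Report the batch as stiffer if the difference clearly exceeds that scatter.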